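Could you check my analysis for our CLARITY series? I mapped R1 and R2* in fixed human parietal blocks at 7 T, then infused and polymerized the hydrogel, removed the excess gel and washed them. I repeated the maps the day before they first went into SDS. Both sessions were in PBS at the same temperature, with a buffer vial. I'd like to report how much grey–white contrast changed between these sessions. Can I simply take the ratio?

Yes, the ordinary ratio answers your question. It becomes misleading after SDS clearing, when blocks can swell to roughly triple their volume and dilution gets mistaken for an effect of lipid removal. That is when an extra scan in 47.5% 2,2′-thiodiethanol, which restores approximately the original size, is worthwhile. Your second session came before any SDS exposure, so clearing cannot have affected it, and you need no such scan for this comparison.

Draw matching grey and white matter regions in both sets of maps, staying clear of edges and any surface gel. Check that the buffer vial gives similar rates on both days. For each block and each rate, calculate C = R(white) − R(grey), followed by the fraction lost, 1 − C(embedded)/C(baseline). Report the average and spread across blocks, along with the individual tissue rates.

Expect a value near zero, since embedding alone changes these rates little. Describe it as the effect of hydrogel embedding, because the lipids were still present in both sessions.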